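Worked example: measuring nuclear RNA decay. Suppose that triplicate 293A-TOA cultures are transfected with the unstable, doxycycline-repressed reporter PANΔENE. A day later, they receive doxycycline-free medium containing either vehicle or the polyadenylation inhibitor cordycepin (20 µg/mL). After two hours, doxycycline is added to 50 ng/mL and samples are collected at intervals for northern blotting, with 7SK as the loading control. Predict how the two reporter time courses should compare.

Our northern probe reports how much reporter sequence is present and how long the molecules are, whether or not they carry a full tail. Cordycepin is present while the reporter is being made, so that RNA should acquire short tails ending in a residue that cannot be extended. We might expect short tails to destabilise it, as they do in the cytoplasm. For this nuclear RNA, though, PABPN1 binding and further tail extension promote destruction by the exosome, so blocking extension should protect it.

Could cordycepin simply terminate transcription of the reporter? At roughly 80 µM it may reduce the yield, but polyadenylation is generally more sensitive than polymerase II elongation. Transcription would have to fall enough to leave no measurable full-length band, which is unlikely for a strongly induced reporter. A partial reduction changes the starting signal, which we remove by normalising each course to its own time zero. If reduced transcription were the only effect, we would see fainter bands with essentially the same fractional decay. Any extra shutoff during the chase would, if anything, steepen the curve.

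Could the blot itself imitate stabilisation? In vehicle, tail extension spreads the RNA into an upward smear, which would look like loss if we measured only a narrow band. We therefore integrate the whole reporter signal, or collapse the tails with oligo(dT) and RNase H. Our 7SK control is stable and nonpolyadenylated, so it should change little over these few hours.

We predict that the vehicle reporter will disappear rapidly, with some survivors shifting upward as their tails lengthen. With cordycepin, it should run as a shorter, tighter band and decay markedly more slowly, leaving a larger fraction at later times, whatever its starting intensity. That would be consistent with polyadenylation promoting this RNA's nuclear decay.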